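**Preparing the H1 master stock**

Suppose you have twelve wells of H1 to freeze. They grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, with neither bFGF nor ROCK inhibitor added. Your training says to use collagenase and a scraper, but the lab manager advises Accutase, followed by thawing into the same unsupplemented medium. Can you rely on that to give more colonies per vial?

Yes. For H1 under these conditions the gain is established, even though its cause has not been worked out. Scraped collagenase clumps return fewer colonies than Accutase single cells.

1. **Check karyotype and pluripotency markers.** Any defect in the starting culture will be carried into the stock.
2. **Use wells already growing without added bFGF.** This is the starting condition for which the advantage is known.
3. **Dissociate to single cells with Accutase, as the supplier directs.** This is the change that gains colonies, so do not try to preserve fragments out of habit.
4. **Freeze one well per vial.** Your twelve vials will then represent comparable amounts of culture.
5. **Thaw onto inactivated adipose mesenchymal feeders in the usual medium.** The benefit holds in this medium, formulated without ROCK inhibitor, but cannot be assumed on other feeders.
6. **Withhold bFGF for the full 12-day recovery.** Even if the wells look sparse, supplementing them costs colonies, increasingly so up to the customary 4 ng/ml.
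7. **Repeat the quality checks on recovered cells.** Colony number says nothing about chromosomes. Release the stock once markers and karyotype pass.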